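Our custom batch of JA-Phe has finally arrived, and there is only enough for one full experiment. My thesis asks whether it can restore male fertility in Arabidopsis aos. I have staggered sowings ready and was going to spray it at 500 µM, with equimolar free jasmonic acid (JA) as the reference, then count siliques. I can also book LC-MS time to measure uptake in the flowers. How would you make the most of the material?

Spend none of it until you can restore fertility with JA-Ile. That conjugate is unquestionably active, yet spraying it yields next to no seed, so sterile JA-Phe plants would tell you nothing. Free JA is itself a poor rescuer, and whole-flower measurements cannot show that anthers were supplied at the right stage.

Use your first sowing for a rehearsal. Give groups of at least six plants fourteen daily sprays of vehicle (0.1% Tween-20), 500 µM JA-Ile or, in a separate chamber, 440 µM methyl jasmonate. The last confirms that the plants are rescuable. Experience with formulations is limited, but plan on JA-Ile failing.

Use the next sowing to attempt delivery into unopened buds, which is reasonable but untested. If JA-Ile never works consistently, put your material into COI1–JAZ binding assays with several JAZ proteins.

Otherwise, commit JA-Phe to the successful procedure with all three controls, in both aos and aos gh3.10 jar1. Tally responders and siliques per plant. Seed in aos alone would point toward conversion to JA-Ile.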